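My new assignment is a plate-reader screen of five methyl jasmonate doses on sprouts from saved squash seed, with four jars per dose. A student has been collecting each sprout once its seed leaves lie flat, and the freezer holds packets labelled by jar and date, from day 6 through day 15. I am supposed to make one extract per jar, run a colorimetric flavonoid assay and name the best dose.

A quick ranking could reward a dose that merely changed the proportion of slow sprouts. Despite looking identical, fast and slow sprouts may differ more than the doses do, and may respond differently. I'll fix a cutoff date before assaying, then dry, weigh and extract each jar's early and late packets separately. My model will include dose, cohort and their interaction, with jar random. I'll compare doses within cohorts and report their mass shares. I have no direct evidence for squash, so these paired extracts will be my check.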